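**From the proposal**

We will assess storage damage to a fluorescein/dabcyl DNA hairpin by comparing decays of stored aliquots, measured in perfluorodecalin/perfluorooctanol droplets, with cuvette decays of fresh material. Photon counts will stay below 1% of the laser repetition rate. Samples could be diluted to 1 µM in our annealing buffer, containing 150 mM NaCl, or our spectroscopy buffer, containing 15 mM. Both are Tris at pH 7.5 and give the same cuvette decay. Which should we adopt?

**Review**

Many readers will ask about photon pile-up, but your count rate is low enough to make it negligible. My concern is that the two options have been judged equivalent in a different environment from the one in which they'll be used. Dividing a solution into droplets gives it a great deal of new surface, and conditions that are interchangeable in bulk need not remain so beside that surface.

In your design, only the stored material meets the oil. Any effect of the droplets would therefore be booked as storage damage, or might partly mask real damage. Whether the decay would become faster or slower has to be measured.

Choose the annealing buffer. In this carrier, a labelled hairpin's decay is distorted at low salt even when the cuvette shows no salt dependence, and raising the salt removes the discrepancy. The interface is probably responsible, although nobody has settled how. One might expect salt to encourage adsorption by screening repulsion, but that argument predicts the wrong trend.

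Please specify 150 mM NaCl in all aqueous inlets, and add a comparison of fresh hairpin in both formats. Amplitude fractions should agree within about 0.03, and lifetimes within 10–20%. If they don't, titrate salt upward in both until they do, before thawing any stored aliquots.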